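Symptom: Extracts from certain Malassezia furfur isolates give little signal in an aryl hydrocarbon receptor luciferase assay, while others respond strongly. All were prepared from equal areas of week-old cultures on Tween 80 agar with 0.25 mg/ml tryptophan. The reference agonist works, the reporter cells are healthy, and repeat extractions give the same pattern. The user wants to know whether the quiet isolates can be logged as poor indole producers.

An extract reflects what a strain made on that particular medium. Tryptophan conversion depends on carbon and inorganic sulfur as well as nitrogen, and low-tryptophan Tween 80 agar can understate a capable isolate whatever the detector.

Remedy: Regrow the isolates on peptone-free mDixon, with and without 0.5 mg/ml tryptophan, and extract uninoculated medium too. Give any that remain quiet about ten days on glucose minimal medium with lipids and magnesium sulfate. Log an isolate as poor only if it grows comparably yet stays pale and low in activity on both.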